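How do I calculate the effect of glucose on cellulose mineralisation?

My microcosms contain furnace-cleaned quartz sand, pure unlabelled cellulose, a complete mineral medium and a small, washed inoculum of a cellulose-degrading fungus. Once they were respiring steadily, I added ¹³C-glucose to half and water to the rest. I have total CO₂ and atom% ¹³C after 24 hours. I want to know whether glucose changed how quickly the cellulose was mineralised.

The CO₂ from your amended jars is a mixture of labelled and unlabelled carbon, and its isotope composition tells you the share of each. In soil, the unlabelled share can be a poor guide to decomposition, because microbes may respire sugar while breaking down organic matter for its nitrogen. That situation calls for a parallel measurement of gross nitrogen mineralisation.

Your substrate, however, is pure cellulose on clean sand. It contains no nitrogen to extract, and the fungus gets its supply from the medium. Ordinary partitioning answers your question.

Taking A as atom% ¹³C, calculate this for each amended jar:

Cellulose-derived CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).

Here A_glucose describes the sugar itself, while the other two values describe CO₂ produced in amended and control jars. Correct for any CO₂ present at sealing. Then subtract mean control production and report the difference with a confidence interval. Provided respiration of fungal reserves is minor, a negative value means glucose slowed cellulose mineralisation that day, and a positive value means it hastened it.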